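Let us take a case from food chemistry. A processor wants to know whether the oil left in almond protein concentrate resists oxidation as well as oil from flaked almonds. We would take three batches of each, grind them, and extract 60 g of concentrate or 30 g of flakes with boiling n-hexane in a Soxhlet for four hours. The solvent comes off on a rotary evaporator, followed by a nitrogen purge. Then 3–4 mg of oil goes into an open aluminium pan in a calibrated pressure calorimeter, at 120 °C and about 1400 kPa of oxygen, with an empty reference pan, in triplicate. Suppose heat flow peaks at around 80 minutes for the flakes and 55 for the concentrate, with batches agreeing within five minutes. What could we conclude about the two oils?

Both oils spend four hours in hot hexane, so we might wonder whether we have aged them before the test begins. However, hexane boils at about 69 °C, and its vapour displaces much of the air from the flask. If oxidation roughly doubles in rate for every 10 °C, four hours there amounts to about seven minutes at 120 °C, even before we allow for having far less oxygen than in the calorimeter. The real cost should be smaller still, and both oils receive the same treatment, so it cannot plausibly explain a 25-minute gap.

That gap is also five times the spread between batches. We can therefore conclude that the oil from the concentrate resists oxidation less well than the oil from the flakes, reaching peak heat flow about 30% sooner under these accelerated conditions. We would report times to peak of about 55 and 80 minutes at 120 °C and 1400 kPa of oxygen, and tell the processor that the residual oil is the less stable of the two.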